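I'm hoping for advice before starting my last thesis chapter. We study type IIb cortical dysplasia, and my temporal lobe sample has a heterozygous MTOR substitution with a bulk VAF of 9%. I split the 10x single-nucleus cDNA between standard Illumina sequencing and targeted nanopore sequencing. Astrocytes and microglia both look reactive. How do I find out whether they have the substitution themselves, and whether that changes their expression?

Your two datasets come from one pool of tagged cDNA, with the nanopore portion undergoing additional targeted PCR. Artifacts may enter there, although the cause is unproven, and accepting any consensus with a valid barcode can greatly exaggerate mutant numbers. The Illumina portion can vouch for individual molecules.

Make a strict call set using only long reads whose barcode and UMI occur together in Illumina's MTOR alignments. Make a permissive set requiring just the barcode. Within each, derive a quality-weighted consensus per molecule, then a genotype per nucleus. Compare the mutant share with 2 × VAF × mean(1 − 0.5^n), for n molecules per nucleus. Anything far above your 9% to 18% range warrants stiffer support requirements.

Judge whether astrocytes or microglia are carriers solely on strict calls, bearing in mind that a handful of negatives settles nothing. For types that qualify, gain power by comparing expression with permissive calls, then verify the direction with strict ones.

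The field is divided over microglia, so keep any strict positives until you have checked DNA. Single nuclei are best, because sorted fractions can contain other cells.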